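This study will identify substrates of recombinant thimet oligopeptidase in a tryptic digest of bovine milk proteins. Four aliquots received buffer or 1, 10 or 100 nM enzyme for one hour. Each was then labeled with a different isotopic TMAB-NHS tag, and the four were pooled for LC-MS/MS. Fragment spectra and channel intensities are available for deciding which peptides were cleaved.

Signal loss alone cannot establish cleavage, because impurities in each tag preparation can modify Tyr, His and Cys to different extents. We will search for iodination of Tyr and His (+125.897 and +251.793 Da) and cyanylation of Cys (+24.995 Da).

Whatever that search finds, all peptides containing these residues will be excluded and reported as untested. This includes their unmodified forms, which are what the side reactions deplete. We expect to lose about half the library. For the rest, cleavage will be 1 − enzyme intensity / control intensity, supported by a consistent dose trend.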